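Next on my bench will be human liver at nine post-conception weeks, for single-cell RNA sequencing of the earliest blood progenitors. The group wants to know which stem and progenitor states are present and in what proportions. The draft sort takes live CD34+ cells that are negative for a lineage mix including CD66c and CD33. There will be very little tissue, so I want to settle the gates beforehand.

Anything I gate away will be missing from the sequencing, and those two antibodies worry me. At 16–22 weeks, each labels a large share of liver CD34+ cells, perhaps stem cells among them. My tissue is younger, so I have to check whether the same is true here.

I can do that during the sort by moving CD66c and CD33, both titrated, into two spare channels. After Fc blocking, I'll also stain CD38, CD45RA, CD90 and CD49f, and spend a few cells on fluorescence-minus-one controls so that I don't mistake a positive main peak for background.

Within live CD34+CD38−CD45RA−CD90+CD49f+ singlets, I'll tally the cells that each marker would reject and those that the pair would reject. I won't call them myeloid-committed on that basis.

Restoring the exclusion would take a negligible loss in two donors and good recovery from a small pilot depletion. A survey of progenitor states has no need of it, so I'll record both markers and collect CD34+ cells regardless of either.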